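In an agar well diffusion assay, a peptide antibiotic can give a clear inhibition zone at a low dose and none at a high one. A purified cyclic depsipeptide applied in methanol does this against the Gram-positive bacterium Lysinibacillus sphaericus: its zone is largest at about 5 µg per well and absent at ten times that dose. The usual expectation is that zones grow with dose, or level off when solubility runs out, so heavy loading seems the safest test for activity. With a compound like this, it makes a real antibiotic look inactive.

The cause is unknown. Testing lower doses reveals the activity whatever the explanation.

Screen purified peptides across several orders of magnitude, using dilutions of one stock. A series that works is 0.05, 0.5, 5, 50 and 100 µg per well, each in 50 µL of methanol in 7 mm wells, with triplicates and a solvent-only control. Keep the volume constant and record concentration as well as mass, since it is not established which of them governs the loss. Too little compound also gives a blank, so a single low dose is no substitute for the series.

If a lower dose inhibits more than a higher one, add intermediate doses to locate both ends of the active range. Confirm the high-dose blanks on the same plate as an active dilution of the same stock, which rules out a dead stock or an insensitive lawn. Report the lowest active, best and highest active doses, and do not fit a rising or saturating curve across the decline. You can compare analogs first at the parent compound's best dose, but run the full series before calling any of them inactive.

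The effect is known for one compound and one strain, on King's B agar at 28 °C, so find the best dose afresh in your own system. Not every high-dose blank hides activity: some close analogs, including the ring-opened form, are inactive at low doses too. Whether the effect extends to unrelated peptides, other bacteria or broth assays is not established, so run the series whichever peptide you are screening.

Let the whole series decide. If zones rise or level off, use standard analysis within the tested range. If they shrink or vanish as the dose rises, report an active range and distrust high-dose negatives. If every well is blank, report no activity at those doses in that assay.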